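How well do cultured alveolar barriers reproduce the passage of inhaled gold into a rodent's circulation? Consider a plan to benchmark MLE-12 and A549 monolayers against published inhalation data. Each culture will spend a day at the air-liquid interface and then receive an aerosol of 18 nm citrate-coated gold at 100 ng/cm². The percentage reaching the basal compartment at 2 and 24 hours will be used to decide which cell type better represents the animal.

Gold reaches the basal compartment by landing in surface liquid, moving to the cells and crossing them. The measurement combines these stages.

Let liquid volume V cover area A. Its depth is h = V/A, so 1 µL/cm² corresponds to 10 µm. Once mixed, an areal dose D has concentration D/h.

MLE-12 typically holds about 70 µm and A549 below 10 µm. Adding roughly 14 µm of aerosol gives 84 µm and at most 24 µm. The same dose therefore yields about 12 µg/mL and at least 40 µg/mL, with a longer path in MLE-12. That is the likely source of its two-hour lag, though sluggish uptake would look identical. By 24 hours, the lines agree.

It follows that h must be measured. Just before dosing, pipette V from about ten spare inserts per line, treating depths below 10 µm as upper limits. To isolate its effect, top up the shallower culture to match and compare two-hour passage with and without the addition. Credit the cells with an early difference only after that test, and for benchmarking prefer layers near the 5–15 µm of primary alveolar cells.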